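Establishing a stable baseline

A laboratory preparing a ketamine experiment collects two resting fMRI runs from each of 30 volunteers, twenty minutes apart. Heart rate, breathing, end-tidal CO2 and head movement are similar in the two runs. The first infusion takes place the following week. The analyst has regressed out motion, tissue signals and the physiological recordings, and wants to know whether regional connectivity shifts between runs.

Begin by asking whether anything makes one condition noisier than the other. During ketamine infusion, altered physiology and movement can add spatially structured artefacts that survive ordinary regression and resemble stronger connectivity. Changes can then be mostly increases with physiological or tissue regressors, but mostly decreases after independent component analysis (ICA) denoising. Such data call for pipelines with and without ICA, plus phase-randomised regressors to check the effect of regressor count.

Here, both runs precede any dose, and physiology and movement are comparable. There is no drug to add artefact to either run, so the analyst's ordinary regression is appropriate.

Use the same nuisance model for both runs, filtering data and regressors identically. Correlate the cleaned time courses for each pair of regions, calculate atanh(r_second) − atanh(r_first), and test the differences against zero across volunteers with false discovery rate correction. Report effect sizes and confidence intervals, since a nonsignificant difference alone does not establish stability. State the clean-up used, and reserve the fuller comparison of pipelines for the infusion scans.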